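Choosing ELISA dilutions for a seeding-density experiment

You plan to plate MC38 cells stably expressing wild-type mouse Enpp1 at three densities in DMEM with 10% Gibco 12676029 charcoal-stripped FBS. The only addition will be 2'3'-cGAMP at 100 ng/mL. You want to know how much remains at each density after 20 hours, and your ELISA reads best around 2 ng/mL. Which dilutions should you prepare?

Expect loss, as you normally would. Assuming overnight degradation leads to underdiluted samples in this serum when ENPP1 is absent, catalytically dead or fully blocked, because cGAMP then stays near the added concentration. Your cultures all express active ENPP1 and receive no inhibitor, and such cells degrade cGAMP even in stripped serum.

A single 1:50 dilution could therefore leave the final samples below the curve. Use 1:50 for time zero, run the 20-hour samples as a series such as 1:2, 1:10 and 1:50, and calculate from the readings that fall within range.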